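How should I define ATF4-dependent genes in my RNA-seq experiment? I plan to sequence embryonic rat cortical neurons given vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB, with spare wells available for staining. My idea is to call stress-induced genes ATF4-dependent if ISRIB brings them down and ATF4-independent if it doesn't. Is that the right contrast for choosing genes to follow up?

That contrast could label real ATF4 targets as independent. Under your conditions, ISRIB gives these neurons back some translation but leaves most of their ATF4. Outcomes differ across labs, so before sequencing, measure neuronal nuclear ATF4 and protein synthesis in sister wells of all three groups.

To lower ATF4, use the PERK inhibitor GSK2606414 at 2 µM, which suppresses it strongly here. It also partly restores translation, so responsive genes are candidates for ATF4 dependence. Add that arm and draw your follow-up list from it.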